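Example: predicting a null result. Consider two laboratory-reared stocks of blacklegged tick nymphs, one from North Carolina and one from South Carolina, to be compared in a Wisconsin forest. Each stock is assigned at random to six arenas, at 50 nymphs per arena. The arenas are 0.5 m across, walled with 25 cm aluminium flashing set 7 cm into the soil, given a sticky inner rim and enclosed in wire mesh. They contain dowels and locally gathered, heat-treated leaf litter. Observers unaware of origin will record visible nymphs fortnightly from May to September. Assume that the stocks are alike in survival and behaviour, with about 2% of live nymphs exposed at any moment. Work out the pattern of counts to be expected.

Each visit is a snapshot of the few nymphs that are above the litter, so an arena's count is approximately binomial, with a mean of 2% of the number alive. Wild ticks could in principle add to it, but heating kills those in the litter, and the buried flashing, sticky rim and mesh exclude most newcomers and their hosts. Any rare intruder is equally likely to land among either stock, so it would not produce a systematic difference.

At first, expect 50 × 0.02 = 1 visible nymph per arena, or about six per stock per visit. Roughly 36% of arena counts will be zero, 37% one, 19% two and 8% three or more. Each stock's total will have a standard deviation of about 2.4, so a visit yielding four against eight is unremarkable.

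As nymphs die, both series will fall together, reaching about three per stock when half remain. The expected pattern is two low, noisy, overlapping series, with frequent zeros, a lead that changes hands and a seasonal ratio near one.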